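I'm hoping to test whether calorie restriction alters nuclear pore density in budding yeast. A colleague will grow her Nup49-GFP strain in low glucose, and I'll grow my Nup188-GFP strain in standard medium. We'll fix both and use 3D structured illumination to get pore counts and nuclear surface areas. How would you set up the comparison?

The natural first move is to test the two mean densities against each other, but your diet and your tag would change together. In fixed fission yeast imaged this way, strains with different tagged nucleoporins yield reproducibly different counts. The explanation is open, as is whether budding yeast does the same, so guard against it.

1. Most importantly, split one strain between both media in every replicate.
2. Compare cells at the same cell cycle stage using identical detection settings.
3. Express each nucleus's count per area relative to the mean of that replicate's standard-medium cells.
4. Check any change against total nuclear fluorescence per area before reconstruction. A drop confined to counts doesn't establish pore loss.

If you must use both tags, first grow, fix and image both wild types side by side in standard medium on three days, calculating a density ratio daily. This can expose an offset without explaining it. Accept the pair under those conditions only if the ratios' scatter and distance from one are both small beside the effect you seek. Otherwise, give each tag its own baseline.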